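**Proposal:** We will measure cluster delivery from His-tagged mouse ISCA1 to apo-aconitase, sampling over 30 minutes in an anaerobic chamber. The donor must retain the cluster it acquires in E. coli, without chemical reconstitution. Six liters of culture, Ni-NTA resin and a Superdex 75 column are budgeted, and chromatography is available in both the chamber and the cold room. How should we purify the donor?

**Review:** An assay with strict environmental requirements invites us to impose them on the preparation too. Yet conditions that protect a reaction need not keep its ingredients soluble through hours of purification.

Carrying the chamber over from the aconitase assay could cost you the donor. His-tagged ISCA1 can precipitate when purified anaerobically, for no known reason, whereas air can leave it soluble with 80–90% of one [2Fe–2S] cluster per dimer. Experience varies between labs, so confirm this with your construct.

Choose the two atmospheres separately. Plan on purifying cold and in air, eluting from Ni-NTA with 200 mM imidazole, but first run half a pilot pellet each way in identical buffers. Overlay the UV-visible spectra, because a protein can stay loaded while air changes its cluster type or ligands. A mismatch favors the chamber, while a match lets you choose by recovery of soluble, loaded protein. If air alone succeeds, establish the cluster type independently, for example by whole-cell Mössbauer spectroscopy of induced and uninduced ⁵⁷Fe-labeled cultures.

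Confirm that the cluster survives gel filtration and a trial freeze–thaw before committing the batch. Then run the transfer anaerobically, with DTT and at least four irons per apo-aconitase.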